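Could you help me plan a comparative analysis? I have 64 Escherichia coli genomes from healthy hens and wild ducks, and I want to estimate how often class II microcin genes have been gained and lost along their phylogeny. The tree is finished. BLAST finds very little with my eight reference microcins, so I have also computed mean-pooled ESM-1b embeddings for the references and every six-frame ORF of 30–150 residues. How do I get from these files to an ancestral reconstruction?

Secure your presence table first, because each overlooked gene can masquerade as an evolutionary loss. The customary cosine search can miss a real microcin with all eight references, so an empty shortlist cannot justify a zero.

1. Keep the embeddings unnormalized. For each reference q, sort each genome's ORFs x by increasing Manhattan distance, Σ|qᵢ − xᵢ|. Euclidean distance also serves, but on unit-length vectors it reproduces the cosine order.
2. Test your pipeline on a complete genome carrying a known microcin. The other references should place it in their top five. The evidence for this metric is limited and labs report mixed results, so this check is essential.
3. Shortlist ORFs that come first or second for several references, with a gap behind them. Look for a double-glycine-type leader and neighboring export genes.
4. Search independently for the peptidase-containing ABC exporter. Code genomes with an exporter but no candidate as unknown.

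Once the control passes, reconstruct gains and losses, treating the unknowns both ways to see whether your conclusions change.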